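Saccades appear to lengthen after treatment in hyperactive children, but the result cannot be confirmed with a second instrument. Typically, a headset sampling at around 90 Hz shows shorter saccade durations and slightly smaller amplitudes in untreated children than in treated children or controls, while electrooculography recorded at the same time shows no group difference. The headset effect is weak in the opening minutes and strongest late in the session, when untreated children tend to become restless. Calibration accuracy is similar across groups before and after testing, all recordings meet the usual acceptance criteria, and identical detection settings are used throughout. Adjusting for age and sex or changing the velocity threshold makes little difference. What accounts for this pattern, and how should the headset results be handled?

The likeliest explanation is unequal data loss in the headset. Restlessness causes wobble and brief tracking loss, which can truncate or split saccades, making them shorter and smaller. At 90 Hz, a saccade spans only three to five samples, so losing one matters, even in recordings that easily meet acceptance criteria. Treatment reduces fidgeting and would therefore appear to lengthen saccades. Electrooculography does not depend on seeing the pupil, and calibration checks miss transient problems.

To confirm this:

- Match individual saccades across instruments, and inspect disagreements for gaps, fragments or spurious headset events.
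- Compare percent invalid samples between groups, early and late in the session. Plot the duration difference against head motion and sample loss. The group effect should shrink at comparable data quality.
- Insert the untreated children's dropout patterns into clean control recordings, and see whether the effect appears.

Fit `outcome ~ group + age + sex` with and without each child's percent invalid samples as a continuous covariate, checking that the groups overlap in loss. Do this even if hyperactivity causes the loss, because that pathway is measurement error. Report both group estimates and the loss slope with confidence intervals. Adjustment can also remove real differences, so a shrinking effect alone does not prove an artefact.

Then reanalyse the raw headset data, rejecting saccades near gaps or abrupt head movements, with rules set blind to group. Longer saccades meet more gaps, so some bias may remain. Report exclusions by group and session time, and avoid interpolating through saccades. If too little survives, use electrooculography for duration, checking that its confidence interval excludes an effect of the headset's size.

The present result should not be reported as a treatment effect on saccades. For future sessions, use shorter blocks, a snugger fit and ideally a tracker sampling at 250 Hz or more.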